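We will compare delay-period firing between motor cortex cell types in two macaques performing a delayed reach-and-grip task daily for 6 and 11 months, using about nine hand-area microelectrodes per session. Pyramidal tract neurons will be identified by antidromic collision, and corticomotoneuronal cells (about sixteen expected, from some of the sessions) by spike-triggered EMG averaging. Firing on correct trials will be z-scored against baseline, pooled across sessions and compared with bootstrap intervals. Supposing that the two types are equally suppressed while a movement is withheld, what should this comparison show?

Let's draw two traces of z-scored firing against time, one for pyramidal tract neurons and one for corticomotoneuronal cells. If suppression is equal, both should dip during the delay, so we ask what could pull them apart.

Our corticomotoneuronal cells come from only some sessions, and over 6 and 11 months both performance and electrode position can drift. To create a false difference, though, those sessions would have to differ systematically, in a way that changes delay firing enough to stand out with only sixteen cells. We have the same monkeys performing the same practised task, we keep only correct trials, and we sample the hand area throughout. Each cell is referred to its own baseline, and the multiple electrodes will often give us other pyramidal tract neurons in the same sessions. Corticomotoneuronal cells do concentrate in the bank of the central sulcus, but that is largely part of what defines the population. Session effects are therefore likely to be small beside the variation between cells, and we can check by restricting the comparison to shared sessions.

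Next we consider how much a chance gap could mean. If the spread between cells were roughly one z unit, sixteen cells would give a 95% interval of about half a unit either side of their mean. The traces could thus separate visibly without any real difference. Bootstrapping over cells will show that uncertainty, although it limits how strongly we can claim equality.

We should therefore see both groups fall below baseline by a similar amount, with a wider band around the corticomotoneuronal trace and a bootstrap interval for the difference that includes zero. The comparison is sound as planned. We would report similar suppression with no detectable difference between the types, using the interval to say how large a difference could have been missed.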